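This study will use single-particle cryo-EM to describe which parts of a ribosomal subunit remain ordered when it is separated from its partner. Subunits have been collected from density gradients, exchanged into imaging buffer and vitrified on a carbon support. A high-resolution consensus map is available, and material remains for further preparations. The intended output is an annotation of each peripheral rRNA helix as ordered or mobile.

No helix will be labelled mobile from the existing map alone. Removing sucrose can aggregate free subunits and disorder their exterior while sparing the core, even on carbon, so absent density has more than one explanation.

The primary control will be a second preparation that retains sucrose. Fractions will be diluted once to 12% sucrose, concentrated to about 2 µM and diluted tenfold at plunging, leaving 1.2%. Gel filtration and sucrose-free washing will be omitted.

Both datasets will be reduced to the same particle count and their maps filtered to approximately 6 Å. We will score each peripheral helix independently of global resolution, note whether weak helices share a face, and record classes containing close neighbours.

Helices that reappear will be reported as probably damaged in the original preparation. Those that stay weak will remain candidates for true mobility.

Support for this control is limited to human 60S, and its mechanism and optimum are uncertain. We will therefore screen adjacent sucrose concentrations and, where possible, examine ice thickness and particle depth by tomography.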